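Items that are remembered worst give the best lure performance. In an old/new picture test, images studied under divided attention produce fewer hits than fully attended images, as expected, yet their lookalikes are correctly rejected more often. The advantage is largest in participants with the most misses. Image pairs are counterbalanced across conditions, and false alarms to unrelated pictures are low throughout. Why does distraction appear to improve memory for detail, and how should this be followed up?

Distraction probably isn't improving memory for detail. In an old/new test, someone who never encoded the original will call its lookalike "new", so forgetting earns a correct rejection. That explains why the advantage tracks misses. Low false alarms to unrelated pictures don't exclude this, because forgotten items feel just as new.

First, reanalyse what you have. For each condition, compute d′ for targets against lures, treating "old" responses to lures as false alarms. I expect the advantage to vanish or reverse.

Then rerun with old/similar/new responses, subtracting "similar" responses to foils from those to lures, or use a forced choice between each target and its lookalike, which largely removes response bias. If an advantage survives, check that it holds with recognition matched, for example by shortening exposure under full attention.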